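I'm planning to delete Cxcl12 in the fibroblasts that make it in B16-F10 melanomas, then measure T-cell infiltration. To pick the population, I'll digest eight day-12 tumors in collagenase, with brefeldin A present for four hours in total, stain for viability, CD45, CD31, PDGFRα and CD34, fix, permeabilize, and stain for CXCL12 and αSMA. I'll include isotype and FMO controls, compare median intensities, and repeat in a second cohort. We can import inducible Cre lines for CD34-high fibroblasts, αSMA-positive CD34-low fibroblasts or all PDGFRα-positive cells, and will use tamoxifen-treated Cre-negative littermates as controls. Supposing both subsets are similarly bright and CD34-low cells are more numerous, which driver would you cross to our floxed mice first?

Equal brightness would not tell you that both subsets make equal amounts of CXCL12. The chemokine binds heparan sulfate on cell surfaces and is taken up through its receptors, so your antibody will report captured protein alongside newly made protein. Brefeldin A enriches the latter without clearing what cells have already collected, and digestion may redistribute matrix-bound chemokine. Isotype and FMO controls cannot distinguish these sources, and a second cohort would reproduce the ambiguity. I can't say how large the captured share is, but the risk is that you choose CD34-low cells for their numbers when their neighbors supply much of the protein.

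Collagenase preparations can also trim surface epitopes, potentially moving some cells into the CD34-low gate, although a clearly retained CD34-high population and the αSMA stain would make that a lesser concern. Even if the staining is entirely faithful, deleting in one subset leaves the other producing, so unchanged infiltration would be hard to interpret. An αSMA driver would also act in pericytes and vascular smooth muscle, which could affect T-cell entry independently.

The PDGFRα driver should cover both subsets as you have gated them, whichever is the real source. Its drawback is that it also reaches marrow stroma, where CXCL12 retains leukocytes and supports their development. Your Cre-negative littermates account for tamoxifen's own effects, but a systemic shift caused by deletion could still look like a local change in recruitment.

I would cross the PDGFRα line first. From your second cohort, sort unfixed CD34-high and CD34-low fibroblasts for Cxcl12 qPCR, and let transcript levels decide any later subset driver, with the same assay confirming deletion once the cross is ready. When you harvest the experimental tumors, count blood T cells too, so you can judge whether altered infiltration simply follows altered supply.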